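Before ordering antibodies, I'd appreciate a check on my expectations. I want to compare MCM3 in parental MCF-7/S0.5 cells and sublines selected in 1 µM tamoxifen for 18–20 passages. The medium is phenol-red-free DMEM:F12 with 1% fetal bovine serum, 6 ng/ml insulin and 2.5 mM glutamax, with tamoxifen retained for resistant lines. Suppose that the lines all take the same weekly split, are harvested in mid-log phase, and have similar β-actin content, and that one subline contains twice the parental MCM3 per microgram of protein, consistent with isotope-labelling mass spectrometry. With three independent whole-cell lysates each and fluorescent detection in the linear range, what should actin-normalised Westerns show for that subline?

You should see an MCM3 band at roughly 100 kDa whose actin-normalised intensity is about twice the parental value. Individual lysates will scatter, perhaps from roughly 1.6- to 2.5-fold, with a mean near two.

Equal protein loading puts twice as much MCM3 in the subline's lanes, similar β-actin content leaves the denominator unchanged, and linear fluorescent detection preserves the ratio. Whole-cell lysis also recovers both soluble and chromatin-bound MCM3.

Because MCM3 licenses replication, it is natural to wonder whether growth differences could be responsible. However, its abundance is fairly steady through the cell cycle and falls mainly when cells stop cycling. A twofold gap from that cause would need much of the parental culture to be quiescent or confluent, which does not fit lines that take the same weekly split and are harvested in mid-log phase.

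Go ahead and order the antibodies, expecting the blots to agree with the mass spectrometry.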